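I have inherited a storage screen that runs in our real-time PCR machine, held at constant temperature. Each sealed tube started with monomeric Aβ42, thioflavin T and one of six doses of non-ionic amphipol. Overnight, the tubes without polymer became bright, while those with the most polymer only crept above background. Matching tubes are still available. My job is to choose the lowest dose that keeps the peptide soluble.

I cannot rank solubility from brightness, because this machine, like a plate reader, only detects fibrils that dye can reach. Starting from monomer, Aβ42 can fibrillate extensively in this polymer and stay dim. A polymer coat may be responsible, though that is unproven and the evidence covers few conditions. Had we trapped oligomers already made in detergent, the tubes could be fibril-free and look much the same.

First I need pictures. I will take equally aged samples with and without polymer, dilute them to about 15 μM, adsorb them for one minute on glow-discharged carbon grids and stain with 0.75% uranyl formate. By electron microscopy I will compare several fields, including polymer alone, whose small spheres can pass for oligomers. Any dose with plentiful fibrils fails.

Choosing among the rest needs a number, so I will pellet the aggregates and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration), measuring peptide without dye. For now, my spreadsheet column will read "reduced fluorescence."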